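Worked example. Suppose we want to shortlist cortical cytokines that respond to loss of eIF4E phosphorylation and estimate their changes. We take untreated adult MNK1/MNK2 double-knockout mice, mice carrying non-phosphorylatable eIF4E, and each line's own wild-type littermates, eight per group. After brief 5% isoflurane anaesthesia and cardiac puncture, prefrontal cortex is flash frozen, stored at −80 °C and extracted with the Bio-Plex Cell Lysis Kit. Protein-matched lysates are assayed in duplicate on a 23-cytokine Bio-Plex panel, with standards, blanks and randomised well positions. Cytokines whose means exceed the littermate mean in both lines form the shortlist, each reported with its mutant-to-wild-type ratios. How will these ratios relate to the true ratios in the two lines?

Let's write each observed log ratio as the true log ratio plus sampling error. Before selection, that error is about equally likely to point up or down. Littermates, matched protein and randomised wells give us little reason to expect a systematic assay bias, and brief anaesthesia is shared by all groups.

Now we apply the filter. An unchanged cytokine has a one-in-two chance of exceeding its control mean in each line. With separate controls, it passes in both about one time in four. If all 23 were measurable and unchanged, we would still shortlist about six, although correlations among cytokines could move that count considerably. Requiring both lines is therefore weak protection.

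Then we report the very numbers we used for selecting. Upward errors help a cytokine onto the list, while downward errors can remove it. The second line gives us no independent estimate, because it also had to pass.

How large is the distortion? If we assume roughly 30% variation between mice, eight per group gives a standard error of about 15% on a ratio. An error selected for being positive averages 0.8 standard errors, so an unchanged cytokine that passes will show around 1.13 in both lines. A true ratio of 1.10 will come out near 1.18, almost doubling the apparent increase. A true twofold change passes essentially every time and gains almost no bias.

So the shortlisted ratios will, on average, overstate the true ratios in both lines, most seriously for small or absent effects, while large increases will be about right. Real decreases will be missed by this rule. We should report all 23 with intervals, treat the shortlist as candidates, and estimate their changes in fresh mice, or use shrinkage across the whole panel if that is impossible. Rerunning the same lysates would preserve the lucky sampling of animals.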